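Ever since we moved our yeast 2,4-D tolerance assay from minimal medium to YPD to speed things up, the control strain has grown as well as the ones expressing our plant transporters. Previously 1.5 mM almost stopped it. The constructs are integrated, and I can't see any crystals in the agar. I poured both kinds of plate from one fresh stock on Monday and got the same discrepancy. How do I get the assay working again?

The likeliest cause is pH. 2,4-D is a weak acid that enters cells mainly in its protonated form. YPD is around pH 6.5, whereas minimal medium starts lower and acidifies as cells grow, so the same dose delivers much less into cells on YPD. Your Monday comparison effectively clears the stock.

- For usable results now, go back to minimal medium at 1.5 mM. Synthetic complete at the same pH may recover some of the speed.

- To keep YPD, buffer it to about pH 4 to 4.5 with 50 mM citrate. Autoclave the agar separately and combine at about 55°C, because agar heated in acid sets poorly. Try 0, 0.5, 1, 1.5, 2 and 3 mM with the control and your best transporter strain.

- To confirm the cause, compare ordinary and acidified YPD, each with and without 1.5 mM 2,4-D. Sensitivity should return on the acidified plate.

Spot dilutions of log-phase cultures at matched density and score daily, since fast growth lets the control catch up. If acidified YPD still doesn't separate the strains, its richer nutrients are probably adding tolerance, and I'd stay with defined medium.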